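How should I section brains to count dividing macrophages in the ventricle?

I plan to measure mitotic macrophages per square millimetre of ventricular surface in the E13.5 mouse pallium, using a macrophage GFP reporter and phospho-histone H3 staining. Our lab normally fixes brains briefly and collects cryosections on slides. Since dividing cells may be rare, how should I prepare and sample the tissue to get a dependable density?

Best answer: Change the preparation before you add more sections. In the E13.5 pallium, slide-mounted cryosections show markedly fewer surface macrophages than living embryos have, and some cells end up in the lumen or on the glass. Extra sections would only make a low estimate more precise.

Fix the embryos whole in 4% paraformaldehyde overnight at 4°C. Embed a hemisphere in 1% agarose and cut 500 µm vibratome slices. Put each slice, with its agarose, on a coverslip with 1 mm corner pillars, then gently add more 1% agarose and a second coverslip. When it sets, remove the coverslips and stain in the gel. Together, these steps keep density and position close to life.

Count native GFP cells in a few slices before staining, and recount those fields afterwards. Patchiness or a drop means your preparation needs attention. Also check that phospho-histone H3 labelling reaches the depth you will score. Once those checks pass, take confocal stacks and divide the double-positive surface cells by the surface area imaged.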